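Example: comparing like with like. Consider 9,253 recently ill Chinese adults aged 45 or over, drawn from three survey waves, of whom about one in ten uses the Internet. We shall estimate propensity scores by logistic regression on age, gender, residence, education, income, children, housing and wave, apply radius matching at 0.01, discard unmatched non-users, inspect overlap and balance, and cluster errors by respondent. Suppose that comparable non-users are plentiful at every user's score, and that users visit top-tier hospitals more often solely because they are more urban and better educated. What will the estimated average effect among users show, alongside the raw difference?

Let's start with what propensity matching was built for: observational data with a modest treated group, a large pool of controls, and selection on measured characteristics. It relies on overlap and on having recorded the confounders. We have roughly 925 users and 8,300 non-users, overlap is given, and the only confounders, residence and education, are both in our model.

Could the algorithm drive our answer? Nearest-neighbour, kernel and radius matching weight controls differently, which matters when good matches are scarce. Here they are plentiful, so switching should mostly change precision, and any shift would be small beside the raw gap.

Could our score leave some confounding behind? A radius of 0.01 is relatively wide among the lowest scores, and the logistic model might miss an interaction between residence and education. But preserving much of the gap would require substantial remaining imbalance in those variables, which is unlikely and which our balance check would reveal.

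So we expect the raw difference to show users visiting top-tier hospitals more often, while the estimated average effect among users lies close to zero, with a confidence interval that will usually include it. Matching gives us equally urban, equally educated non-users, and they visit just as often.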